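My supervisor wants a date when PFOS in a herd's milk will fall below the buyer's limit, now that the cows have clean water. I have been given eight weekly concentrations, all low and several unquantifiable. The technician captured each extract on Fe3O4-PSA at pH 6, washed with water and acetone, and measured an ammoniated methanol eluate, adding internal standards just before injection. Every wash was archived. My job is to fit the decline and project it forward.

Before fitting anything, I need to know that these numbers represent the milk. I doubt that they do. Cartridge practice says PFOS waits for the ammonia, but this coated magnetite lets it go in a brief contact with neat acetone. The measured eluates are probably leftovers, and standards added so late correct none of that loss. Even a constant proportional loss would bring my predicted date too early.

I will send the archived acetone washes for analysis in polypropylene, avoiding PTFE and all other fluoropolymers. As the partitioning is inferred from limited evidence, I will also run blanks and spiked milk through the technician's sequence, with labels added to each collected fraction. Recovery is 100 × (found − unspiked) / added, after accounting for the aliquot.

Once I have recovery-corrected concentrations, I can fit ln C = ln C₀ − kt. If a single exponential describes them, the crossing time is ln(C₀ / limit) / k. I will confirm that date on fresh milk, defatted before loading and eluted with acetone.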